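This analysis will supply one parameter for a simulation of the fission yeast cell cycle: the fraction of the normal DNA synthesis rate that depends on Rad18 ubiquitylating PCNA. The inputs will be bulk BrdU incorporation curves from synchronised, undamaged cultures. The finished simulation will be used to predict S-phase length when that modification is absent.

The obvious estimate is wild type minus pcn1-K164R. That would inflate the parameter, because K164R slows bulk replication and deleting Rad18 does not. Rad18 loss instead delays late regions, which bulk curves miss. Since findings vary among laboratories, we will check wild type, K164R, rad18Δ and the double mutant in independent cultures, fitting entry and progression separately. The parameter will include only slowing common to both single mutants, provided the double is no slower than K164R. Any excess in K164R will be reported as unexplained and kept out of the simulation.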